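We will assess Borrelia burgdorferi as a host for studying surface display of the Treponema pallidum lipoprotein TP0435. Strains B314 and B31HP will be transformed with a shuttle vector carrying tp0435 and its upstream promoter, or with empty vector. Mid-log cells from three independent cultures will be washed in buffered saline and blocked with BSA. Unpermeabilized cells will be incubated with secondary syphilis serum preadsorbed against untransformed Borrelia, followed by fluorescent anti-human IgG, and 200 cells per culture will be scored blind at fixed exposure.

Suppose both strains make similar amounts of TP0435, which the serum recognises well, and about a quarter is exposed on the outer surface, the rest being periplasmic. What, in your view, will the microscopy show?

Antibodies cannot cross an intact outer membrane, so staining unpermeabilized spirochetes reports the antigen accessible from outside. Preadsorption removes most antibodies that cross-react with Borrelia, and the empty-vector cells reveal any remaining background.

The Borrelia outer membrane is fairly fragile, and with three quarters of the TP0435 lying beneath it, damage during washing deserves consideration. A torn cell could stain more brightly than its neighbours. However, saline washes and BSA blocking involve no detergent or solvent and, with gentle handling, should leave most mid-log cells intact. More decisively, a quarter of the protein is already outside in this scenario and is well recognised by the serum. Damage could add some signal, but the cells would stain without it.

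I therefore expect both B314 and B31HP carrying tp0435 to show clear fluorescence along the spirochetes, possibly patchy or punctate, at broadly similar intensity. The empty-vector controls should be dark or faint, and the difference should recur across the three cultures. The exposed quarter refers to molecules, so it does not predict that only 50 of 200 cells will be positive. If expression is reasonably uniform, most cells should label, while their periplasmic pool remains unseen.

Parallel staining for periplasmic flagellin would document membrane integrity for readers who do not know the protein's location. The expected result is positive staining in both hosts, reflecting real surface display.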